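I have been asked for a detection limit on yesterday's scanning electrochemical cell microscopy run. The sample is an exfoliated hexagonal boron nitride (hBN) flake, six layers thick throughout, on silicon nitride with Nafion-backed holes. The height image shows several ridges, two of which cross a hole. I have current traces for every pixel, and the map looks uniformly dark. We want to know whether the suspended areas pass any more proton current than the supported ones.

I first need to decide which pixels can serve as the blank. Supported crystal can carry real current when protons cross it into the cavity under a wrinkle and then travel to a polymer-backed hole, probably through trapped water. On a monolayer, I would therefore trace those two ridges and analyse them separately.

But this flake has six layers everywhere. That route begins with crossing the crystal, and hBN passes no detectable current by about four layers, even at strained rims. The cavities have no supply of protons from above, so the ordinary supported blank will do.

I will average the settled end of each trace and confirm from the current between the probe's barrels that the meniscus wetted consistently. Then I will pool the supported pixels and set the detection limit at their mean plus three standard deviations. Bare Nafion should give a large signal, which will show that the circuit worked. If the suspended pixels are distributed like the blank, I will report no detectable transport and quote that limit.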